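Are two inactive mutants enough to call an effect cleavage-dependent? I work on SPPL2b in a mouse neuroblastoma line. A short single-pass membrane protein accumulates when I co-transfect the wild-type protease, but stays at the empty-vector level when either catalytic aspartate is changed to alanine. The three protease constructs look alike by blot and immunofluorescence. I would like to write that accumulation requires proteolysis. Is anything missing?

So far you can write that accumulation requires those two residues. Besides performing catalysis, the aspartates can help hold an uncleaved partner and protect it from degradation. Changing either may remove both functions, so your second mutant repeats the ambiguity of the first. Matching blots and images cannot resolve it.

The missing construct is an inactive protease that still has both aspartates. Mutate the conserved PAL motif in transmembrane segment nine. Unless you have a validated substitution, try several and choose one with normal expression and localization but no detectable cleavage.

Repeat your transfections with vector, wild type, both aspartate mutants, the PAL mutant and an active mutant altered near an aspartate, which controls for local disruption. Test each on a known substrate, such as TNF-alpha.

Normalize your target signal and compute R = (mutant − vector)/(wild type − vector). Zero means the effect is gone, and one means it is fully retained. Show the uncertainty across replicates, because "not significantly different from wild type" does not mean equivalent.

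Alongside this, compare binding by co-immunoprecipitation. Correct for how much target you recover, since its abundance varies between samples, and use a related protease from the same compartment to check specificity.

Read the inactive mutants together:

- If any has R near one, proteolysis is not required.
- If the PAL mutant works while the aspartate mutants lose both effect and binding, favor protective binding at the active site.
- If all lose the effect yet bind, favor proteolysis.
- If all lose effect and binding, the question stays open.

To probe active-site occupancy, see whether your protein inhibits substrate cleavage by SPPL2b while sparing the relative. Measure mRNA and preferably turnover before saying "stabilizes," then check endogenous proteins using knockouts.

The evidence for this trap comes from overexpressed mutants of a single protease with one partner, so its frequency is unknown. These controls test it in your system.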